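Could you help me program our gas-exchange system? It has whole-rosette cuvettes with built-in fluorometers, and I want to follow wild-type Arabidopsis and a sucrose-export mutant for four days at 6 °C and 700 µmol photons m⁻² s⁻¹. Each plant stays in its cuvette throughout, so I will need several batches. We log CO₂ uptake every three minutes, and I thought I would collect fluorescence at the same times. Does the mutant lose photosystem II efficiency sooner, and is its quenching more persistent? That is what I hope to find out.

Keep the CO₂ log as it is, but trigger the fluorometer only once an hour. Its readings use saturating flashes, and more frequent measurement can substantially inhibit Arabidopsis during days of cold and strong light. The small photon dose is no assurance of safety, perhaps because chilled leaves are slow both to use electrons and to mend damage. Your gas-exchange data would suffer as well, since they come from the same tissue.

1. Step the light up gradually, let the plants acclimate for a day, and collect a warm baseline day before you chill them.
2. At the end of each night, record Fo and Fm and compute Fv/Fm = (Fm − Fo)/Fm.
3. At 60-minute intervals during the day, record F′ and Fm′. Efficiency is ΦPSII = (Fm′ − F′)/Fm′, and quenching is NPQ = Fm/Fm′ − 1. With a fresh Fm each morning, quenching retained overnight goes uncounted.
4. After each daytime reading, switch off the lamp for two minutes, flash again for Fm″, and restore the light. Avoid a long relaxation routine, because extended darkness can be another stress. Exclude the affected CO₂ readings.
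5. Compute fast NPQ as Fm/Fm′ − Fm/Fm″ and slow NPQ as Fm/Fm″ − 1. The latter mixes photoinhibition, zeaxanthin-related quenching and chloroplast movement.
6. Include wild type in every batch, and partition each trait's variance between batch and genotype. Be wary of traits governed mostly by batch.

The flash effect has not been properly quantified, so verify the schedule in your cuvettes. Give some plants of each genotype identical conditions with predawn measurements only. Compare their Fv/Fm with the others every morning, and their ΦPSII once on the last day. If the hourly group is lower, flash less often. Shorten the interval only if a full four-day pilot with your flash settings shows no cost, and use separate plants for minute-scale responses.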